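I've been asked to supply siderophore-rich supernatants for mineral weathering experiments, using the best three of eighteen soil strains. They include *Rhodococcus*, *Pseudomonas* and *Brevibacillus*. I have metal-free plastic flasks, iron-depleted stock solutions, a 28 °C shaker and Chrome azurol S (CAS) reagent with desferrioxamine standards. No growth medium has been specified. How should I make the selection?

Most people would worry first about iron contamination shutting down production, but the flasks and stocks take care of that. What catches my attention is the variety of the candidates, given that I would ordinarily choose one recipe for all. Any single setting lies nearer to some optima than to others, and the ranking partly records that distance. In molecular simulations, one customary charge adjustment describes magnesium acceptably but can weaken calcium binding, probably because calcium retains more charge. Magnesium then wins falsely.

My equivalent of that adjustment is the carbon source. Whichever I picked, strains ill matched to it would score low, and I might leave my richest supplier in the freezer. Reasoning alone won't tell me which those are.

Neither usual substrate is safe by itself: succinate nearly abolishes production in one *Rhodococcus*, and glucose can make a productive *Pseudomonas* appear negative. I'll set up parallel M9 cultures without added iron on 20 mM glucose, on succinate and on 5 mM benzoate, sampling on days 3, 5 and 9.

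Nor will I automatically lower phosphate for the assay's sake, since yield can fall almost threefold. I'll compare about 70 mM with one-tenth strength on several strains. Full-phosphate supernatants and blank get a fivefold dilution in water, with standards in equally diluted medium. Then I'll choose by best corrected titer and grow each winner in its own best medium.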